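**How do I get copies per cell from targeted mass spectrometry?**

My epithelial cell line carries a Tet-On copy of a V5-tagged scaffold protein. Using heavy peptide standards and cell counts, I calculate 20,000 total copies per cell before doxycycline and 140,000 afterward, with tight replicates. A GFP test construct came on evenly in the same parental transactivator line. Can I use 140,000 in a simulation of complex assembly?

Only after you have looked at V5 in individual cells. The spectrometer measures a pooled digest, so its precision says nothing about how copies are shared out. Your GFP test shows that the transactivator works, but the scaffold could still accumulate in a minority.

Fix treated and untreated cultures under your harvest conditions and stain for V5. Use imaging or flow cytometry, selecting cells by DNA stain and keeping bright ones on scale. If the entire peak slides upward, 140,000 is reasonable.

Otherwise, gate against untreated cells to get the positive fraction, f. Assuming equal cell sizes and baselines, positives average 20,000 + 120,000/f copies. At f = 0.4, that would be 320,000, with the others at 20,000. The figure runs high if the negatives are slightly induced, so vary the gate, and bootstrap independent cultures.

Simulate both groups and combine the outputs in proportion. Assembly is nonlinear, and excess scaffold can even suppress it. There is little evidence on how often this affects cultured lines, but one stain will check yours.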